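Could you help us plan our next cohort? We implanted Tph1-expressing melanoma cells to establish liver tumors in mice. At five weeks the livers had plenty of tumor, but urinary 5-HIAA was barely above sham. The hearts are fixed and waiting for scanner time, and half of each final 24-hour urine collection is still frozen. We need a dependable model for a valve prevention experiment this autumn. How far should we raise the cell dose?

Keep the dose as it is until you have measured serotonin in that frozen urine. Your model may already work. In such mice, 5-HIAA can barely move while urinary serotonin climbs severalfold and the right valves enlarge, so extra cells could cost you animals needlessly.

Spin the thawed samples for ten minutes at 2,000 × g and 4°C, then bring them to pH 2–3. Assay unconjugated serotonin on a C18 HPLC column with electrochemical detection, calibrating over 50–5,000 nM. Levels will be low, so first work out your dilution and quantification limit on sham urine. Measure creatinine too, and compare ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] between tumor mice and their shams.

Then scan the hearts. If the ratio is raised and follows tricuspid and pulmonary volumes, with normal left valves, keep your dose. If neither serotonin nor the valves have changed, check the cells' serotonin output first.

This advice rests on limited data, and experience differs among labs, so plot both analytes against your own valve volumes before committing to the autumn design.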